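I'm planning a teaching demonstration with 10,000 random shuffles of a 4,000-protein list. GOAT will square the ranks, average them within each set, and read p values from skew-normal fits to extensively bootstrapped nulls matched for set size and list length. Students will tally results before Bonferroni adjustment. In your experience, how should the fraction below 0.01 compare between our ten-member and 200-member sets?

The comparison can be worked out from how the null is built. After a full shuffle, any fixed set is a random draw from the same 4,000 squared ranks. Your bootstrapped null describes essentially that draw for each set size, so the p values should be uniform to the extent that the fitted curve matches it.

The main thing to check is whether ten members are enough for a good fit in the tail. Squared ranks are right-skewed, with a skewness of roughly 0.64. Averaging ten reduces that to about 0.2, and averaging 200 reduces it to about 0.04. An ordinary normal approximation would therefore give the small sets some excess of upper-tail hits, but a skew-normal comfortably accommodates this much asymmetry. It won't match the tails exactly, since the real scores are bounded. At 0.01, however, I would roughly estimate the error for ten-member sets at one or two tenths of a percentage point. It would matter more at the much smaller thresholds used after Bonferroni adjustment.

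Overlap between sets could also make hits cluster within a shuffle, particularly for the larger sets. That increases the scatter of a pooled tally, but it leaves the expected fraction unchanged, and 10,000 independent shuffles will average it down well.

You should see about 1% below 0.01 for both sizes. For each set, that is about 100 hits in 10,000 shuffles, with a standard deviation near 10, so counts of roughly 80 to 120 are unremarkable. Pooling many sets might reveal the slight fitting error, but there should be no substantial size effect. Larger sets have more power to detect a consistent real shift, and shuffling leaves no such shift to detect.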